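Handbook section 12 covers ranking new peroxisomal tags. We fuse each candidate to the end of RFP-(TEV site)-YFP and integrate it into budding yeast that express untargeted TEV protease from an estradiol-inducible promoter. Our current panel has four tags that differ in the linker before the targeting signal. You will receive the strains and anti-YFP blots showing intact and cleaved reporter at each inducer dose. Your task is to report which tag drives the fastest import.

Calling equally cleaved reporters equally fast can miss a roughly tenfold difference in import before cleavage. Protease probably enters peroxisomes on its substrate and cuts there, although this is unproven.

1. Image all tags confocally at one dose leaving both cytosolic and punctate RFP, so that both pools are measurable.
2. Outline peroxisomes using YFP, because it keeps the tag.
3. Divide peroxisomal by cytosolic mean RFP brightness after subtracting background. Early cutting strands RFP outside, whereas later cutting leaves it inside.
4. Prefer the highest ratio, given similar peroxisome volumes, because import won most often there.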